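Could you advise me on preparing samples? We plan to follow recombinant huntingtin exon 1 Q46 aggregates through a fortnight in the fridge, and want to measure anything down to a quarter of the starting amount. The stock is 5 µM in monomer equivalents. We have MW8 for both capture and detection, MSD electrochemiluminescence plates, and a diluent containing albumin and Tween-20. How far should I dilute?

Diluting for an immunoassay means trusting its sensitivity, and that can depend more on the format than on the antibody. Assays that need two labels side by side, and leave unbound label in the well, can miss dilute material, probably because the few pairs are lost in the background. That is why MW8/MW8 TR-FRET needs several hundred nanomolar of these aggregates and reads blank below roughly 40 nM.

Your plates, however, capture the aggregates and are washed. In that format the same pair reaches about 20 pM and covers more than four log units, so dilute generously, as usual. Two hundredfold steps give 500 pM, and a quarter of that is still about six times the limit. Run your ordinary standard curve alongside.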